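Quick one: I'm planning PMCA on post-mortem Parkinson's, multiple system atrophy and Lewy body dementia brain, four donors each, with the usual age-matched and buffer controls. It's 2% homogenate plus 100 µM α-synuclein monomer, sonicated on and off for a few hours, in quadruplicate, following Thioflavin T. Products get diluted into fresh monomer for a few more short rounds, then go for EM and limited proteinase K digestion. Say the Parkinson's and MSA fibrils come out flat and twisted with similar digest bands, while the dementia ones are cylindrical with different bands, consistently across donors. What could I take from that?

My first thought is that 100 µM α-synuclein under sonication can aggregate unaided, or with help from brain lipids. But to explain this result, that background would have to sort itself by diagnosis across twelve donors sharing the same monomer and protocol. I find that unlikely, and the age-matched and buffer controls test it directly, provided they go through every round and stay negative or clearly lag.

I also wonder how faithfully the products copy their seeds. Serial amplification favours whatever grows and fragments best in that buffer, so different brain fibrils can yield similar products. That limits what I can infer from a resemblance, but it doesn't erase a reproducible difference. Dilution into fresh monomer also makes it unlikely that leftover homogenate is altering the digests.

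With those controls behaving, I'd conclude that the dementia brains seed a structurally distinct α-synuclein polymorph, supported by both morphology and protease sensitivity, and consistent with different strains in the tissue. The Parkinson's and MSA products would be indistinguishable by these two methods. I wouldn't claim that those two diseases share a strain, or that the amplified fibrils reproduce the exact folds present in the brain.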